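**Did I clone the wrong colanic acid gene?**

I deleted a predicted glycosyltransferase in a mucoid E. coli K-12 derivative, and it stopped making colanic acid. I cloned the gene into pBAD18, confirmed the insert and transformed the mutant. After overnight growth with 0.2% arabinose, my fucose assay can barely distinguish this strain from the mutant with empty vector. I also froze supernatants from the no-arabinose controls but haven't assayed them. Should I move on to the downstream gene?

**Best answer**

Assay those frozen supernatants first, because they may hold your rescue. On a multicopy plasmid, promoter leakage can supply all the glycosyltransferase a cell needs. Full induction can supply so much that polysaccharide falls back to mutant levels, making the correct gene look useless.

Then repeat the experiment as follows.

1. Put the empty vector and your construct separately into both the mutant and its mucoid parent. The parent carrying the gene is essential, since it shows whether excess enzyme alone blocks production.
2. Grow starters without arabinose. Keep glucose out of the assay medium, as it represses the leak.
3. Divide all four strains between no arabinose and 0.2%. Ideally include 0.0002%, 0.002% and 0.02% as trial doses, remembering that low doses can induce cells unevenly.
4. Follow growth, harvest at the same phase and divide colanic acid by cell density. That division cannot compensate for a culture running hours behind.
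5. At each dose, including zero, calculate percent rescue as 100 × (C − M)/(W − M). C is the mutant with the gene, M is the empty-vector mutant and W is the empty-vector parent, all at that dose.

Reproducible rescue without arabinose is complementation, even if induction abolishes it. Work at the lowest dose giving nearly parental production and normal growth.

Wherever the induced gene makes the parent grow more slowly or produce less than its empty-vector control, failed rescue tells you nothing. If the parent is fine and rescue is partial, raise the dose. If every dose fails, try one copy under the native promoter before moving downstream.

Check another phenotype if you have one, allowing that it may need a different dose. The evidence for this suppression is narrow and its mechanism is unknown. Your gene might need induction, so keep both conditions.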